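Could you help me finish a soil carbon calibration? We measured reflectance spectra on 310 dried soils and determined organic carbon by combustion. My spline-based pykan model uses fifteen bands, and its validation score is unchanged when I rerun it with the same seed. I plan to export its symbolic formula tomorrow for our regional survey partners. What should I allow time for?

Formulas like yours arise by fitting an elementary function to each spline, a choice apparently sensitive to rounding noise. Identical reruns can therefore export good or unusable formulas despite matching network scores.

Allow for about ten seeds, with about six repeats each of at least three, including your worst and preferred seeds. Keep every export. Using validation soils, calculate fidelity as R² with the network's predictions treated as truth. Provisionally discard formulas below about 0.5, and check the survivors against measured carbon. Alternatively, train with Chebyshev edges, making the network itself your formula.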